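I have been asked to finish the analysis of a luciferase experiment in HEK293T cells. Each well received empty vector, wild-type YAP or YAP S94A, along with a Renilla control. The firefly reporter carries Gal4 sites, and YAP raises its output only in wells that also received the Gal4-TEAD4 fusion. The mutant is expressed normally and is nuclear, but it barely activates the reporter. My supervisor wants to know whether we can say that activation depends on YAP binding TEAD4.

The light in this assay arises when the Gal4 domain places TEAD4 on the reporter and TEAD4 recruits YAP, whose activation domain drives transcription. Breaking that contact should dim the signal.

When would I distrust S94A? I would worry if the readout were an endogenous gene or a behavior such as sphere formation, which YAP might reach through several transcription factors. The mutation also weakens association with SRF, so its failure there would not identify the partner. I would then need to deplete TEAD in cells expressing wild-type YAP.

Here, though, YAP does nothing to the reporter unless we supply Gal4-TEAD4. The design fixes the recruiting partner, and the wells lacking the fusion already show what happens without it. The ordinary reading holds.

I will divide firefly by Renilla for each well, express the values relative to the fusion plus empty vector, and compare wild type with mutant across independent transfections. Then I will write that activation of this reporter depends on the YAP-TEAD4 interaction.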